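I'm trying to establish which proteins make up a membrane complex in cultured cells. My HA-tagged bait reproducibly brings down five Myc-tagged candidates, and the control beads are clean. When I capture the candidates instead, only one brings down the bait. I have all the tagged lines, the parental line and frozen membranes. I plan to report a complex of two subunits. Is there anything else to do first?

Keep all five, because genuine subunits can co-precipitate in just one direction. Run mildly solubilized membranes on native PAGE and blot for both tags. Include parental cells, since anti-HA alone can produce a large, complex-like band. Accept candidates that reproducibly co-migrate with the bait and specifically co-precipitate either way. If a band is missing, titrate the detergent down before retagging, excluding the candidate or calling it merely associated, because detergent can strip one subunit while the others stay assembled. Results vary between labs, so check your complex across that dilution series.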